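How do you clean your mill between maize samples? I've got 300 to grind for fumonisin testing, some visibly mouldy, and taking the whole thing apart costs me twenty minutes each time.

I'd vacuum, brush and flush between samples, and save dismantling for the end of the day and after the worst ones. Fumonisin is usually measured at mg/kg levels, so this is generally enough, but check it on your mill first.

1. Sort the samples so that clean-looking ones go first and mouldy ones last. Record the order, since sound-looking grain can still be high.
2. Dry damp samples to about 12 to 13% moisture, because damp meal cakes inside the mill.
3. After each sample, isolate the power, then brush and HEPA vacuum the hopper, accessible chamber and outlet. Avoid compressed air, which spreads toxin and spores.
4. Grind and discard about 50 g of the next sample, more for a large mill, then collect the rest in a fresh bag. If samples are small, flush with maize that has tested negative and vacuum again.
5. After mouldy samples, double the flush. Strip the mill if you see caking, wipe with 50 to 70% ethanol and let it dry fully.

Before starting the batch, grind one of your worst samples, do the quick clean, then grind and assay some negative maize. Do this three times. If those blanks are below your reporting limit, carry on, including another every 20 to 25 samples. If they aren't, increase the flush and look for meal trapped behind the screen, or fall back on stripping after each mouldy sample. Keep some unground grain where you can, so you can recheck a low positive that follows a very high one.

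A spare screen or set of plates saves a lot of waiting. For small samples, a blender with several jars may be quicker still, as you can wash them in batches. Either way, work under dust extraction with gloves, eye protection and a fitted FFP3 or P100 respirator.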